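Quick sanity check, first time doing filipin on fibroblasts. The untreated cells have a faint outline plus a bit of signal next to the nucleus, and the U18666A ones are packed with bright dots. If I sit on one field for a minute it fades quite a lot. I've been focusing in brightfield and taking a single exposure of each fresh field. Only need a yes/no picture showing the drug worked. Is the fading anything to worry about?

No, the fading is normal. Filipin bleaches very quickly under UV, and focusing in brightfield before taking one exposure of a fresh field is exactly the right way to handle it. Your pattern is also the expected one. Untreated fibroblasts show a faint plasma membrane and some signal beside the nucleus, while U18666A traps free cholesterol in late endosomes and lysosomes, giving those bright dots. The drug worked.

For the picture, set the exposure on a spare treated field so that the dots are just below saturation, then use the same exposure and lamp intensity for both conditions. Keep the shutter closed between shots and move well clear of the previous field, because the bleached patch can be larger than what the camera sees. Five or so fields per condition is plenty for choosing a representative pair.

Show the two side by side with identical brightness and contrast, turning off automatic scaling, which would brighten the control and understate the difference. Keep the samples in the dark and take any remaining images today or tomorrow, since the stain does not store well. If you already have a pair taken at matching settings, you are done.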